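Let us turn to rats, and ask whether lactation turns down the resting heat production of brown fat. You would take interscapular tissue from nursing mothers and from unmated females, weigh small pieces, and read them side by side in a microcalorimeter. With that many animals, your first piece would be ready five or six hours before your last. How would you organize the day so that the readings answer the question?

Most of you would reach for ice. In mouse brown and inguinal fat, though, six iced hours lower basal heat. Even in the mitochondrial buffer BIOPS, the brown fat drops by roughly half, yet it still answers isoproterenol vigorously, so it looks healthy. Keeping mouse explants in warm medium largely prevents the drop. Whether rats behave alike is unsettled, but resting heat is your whole question, and warmth is the first thing to try. So stand tubes of DMEM at 37 °C beside you, immerse each piece at once, and load within six hours.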